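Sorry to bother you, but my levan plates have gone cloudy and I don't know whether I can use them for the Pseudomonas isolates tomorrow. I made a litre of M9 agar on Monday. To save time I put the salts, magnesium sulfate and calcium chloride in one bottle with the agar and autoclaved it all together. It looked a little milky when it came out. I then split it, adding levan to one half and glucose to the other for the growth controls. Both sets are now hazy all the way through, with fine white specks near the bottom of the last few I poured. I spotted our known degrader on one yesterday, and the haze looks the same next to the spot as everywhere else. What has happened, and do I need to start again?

It's almost certainly calcium and magnesium phosphate, which precipitates when those salts are autoclaved with M9. The glucose plates are hazy too, so your levan isn't to blame. I'd remake them today, since mineral haze can mask clearing.

1. For one litre, autoclave 15 g agar in about 700 mL water, and 200 mL of 5× M9 salts separately.
2. Cool both to 55°C and combine.
3. While swirling, add 2 mL of sterile 1 M magnesium sulfate, then 0.1 mL of sterile 1 M calcium chloride.
4. Split, add sterile levan or glucose as before, and top each up to 500 mL with warm sterile water.

The old plates should still work for scoring growth. Include your known degrader tomorrow and allow several days, as one day is often too soon for clearing.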